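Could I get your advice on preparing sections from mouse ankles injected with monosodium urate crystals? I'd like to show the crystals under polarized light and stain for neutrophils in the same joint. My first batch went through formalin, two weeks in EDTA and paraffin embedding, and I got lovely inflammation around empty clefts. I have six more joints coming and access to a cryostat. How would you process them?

I'd freeze them unfixed and cut them undecalcified. Your clefts almost certainly held crystals that dissolved in the formalin and EDTA.

- Remove the skin, embed in OCT or carboxymethylcellulose medium, and freeze in isopentane on dry ice. Skip the sucrose soak.
- Cut sagittal sections at 7 to 10 µm and about -25 °C with a tungsten carbide blade. Kawamoto film or CryoJane transfer holds the bone together, but check blank film under crossed polarizers, since it can be birefringent.
- For crystals, fix briefly in absolute ethanol, counterstain with alcoholic eosin, clear and mount in resin. With a red compensator, urate needles are yellow when parallel to its slow axis.
- For neutrophils, fix the adjacent section in cold acetone for ten minutes and stain with anti-Ly6G (clone 1A8). Fluorescence avoids the problem of endogenous peroxidase.

To show both in one section, photograph the crystals before any aqueous step, then stain and overlay the same field using the bone as a landmark.

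Practice on an uninjected ankle first. If the bone shatters, dissect off the inflamed soft tissue from the test joints and freeze that alone. Alternatively, fix that tissue in absolute ethanol and go straight through xylene to paraffin for better morphology, keeping sections off the water bath.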